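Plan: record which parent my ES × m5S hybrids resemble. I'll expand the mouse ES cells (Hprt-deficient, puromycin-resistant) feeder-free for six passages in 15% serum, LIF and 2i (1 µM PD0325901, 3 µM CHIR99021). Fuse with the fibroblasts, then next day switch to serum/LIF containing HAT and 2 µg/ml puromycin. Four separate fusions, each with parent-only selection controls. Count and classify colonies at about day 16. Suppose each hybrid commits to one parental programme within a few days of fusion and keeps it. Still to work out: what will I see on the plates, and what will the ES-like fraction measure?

The first consideration is what the ES cells carry into the fusion. PD0325901 and CHIR99021 promote a naive state and can lower DNA methylation, which might shift the odds of commitment. However, six passages is ordinary culture, serum is present throughout, and the inhibitors are removed the next day. Dictating the outcome would require a lasting effect strong enough to exclude one programme, which is unlikely. A modest shift would simply be part of the stated conditions.

Selection could also favour one type. Aminopterin blocks nucleotide synthesis, but hypoxanthine and thymidine rescue any hybrid retaining fibroblast Hprt. Unfused ES cells could borrow nucleotides through gap junctions, something parent-only controls would miss, but puromycin removes their fibroblast donors within days. Puromycin would eliminate fibroblast-like hybrids if resistance depended on a pluripotency promoter, whereas an ordinary constitutive cassette should protect both types.

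The remaining steps affect recovery. Trypsin and the fusion treatment kill some cells before commitment, and plastic or gelatin supports attachment of both types. LIF sustains ES-like cells without suppressing fibroblasts, and serum feeds both. Importantly, m5S is an immortal line, so hybrids adopting its programme should keep dividing instead of senescing. Sixteen days should reveal both kinds, although cloning efficiencies may differ, flat colonies are easier to overlook, and rough medium changes can seed satellite colonies.

The plates should therefore show both compact ES-like colonies and flat, spreading fibroblast-like colonies, with the parent-only controls essentially empty. The ratio cannot be predicted from these details. The ES-like fraction will measure the share of colony-forming hybrids that adopted the ES programme under these conditions, which suits the stated aim. It equals the initial commitment frequency only to the extent that both types form colonies equally well.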